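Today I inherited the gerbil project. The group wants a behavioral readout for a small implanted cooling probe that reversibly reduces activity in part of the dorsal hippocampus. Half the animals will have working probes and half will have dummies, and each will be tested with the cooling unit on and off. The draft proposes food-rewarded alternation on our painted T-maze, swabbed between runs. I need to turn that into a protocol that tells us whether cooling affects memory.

Cooling will leave much of the circuit working. A gerbil that is unsure where it went could still recognize the brush marks or floor joint of the arm it visited, and choose the other. Swabbing won't remove those, so I could wrongly conclude that the probe does nothing. I need a condition that makes all arm cues unreliable, planned from the beginning.

That means rotating the maze within each trial. Our T would carry its start around the room, so I'll order a symmetrical cross on a turntable and put up bold landmarks.

Training will take about twelve ordinary sessions of eight trials, then at least four rotation sessions with cooling off. The turning must be familiar before testing.

For the sample, I'll shut north, start the gerbil at south, and send it east or west to eat. I'll lift it out and turn the cross 90° or 180° in either direction. Next I'll shut the new north arm, open both goals, bait only the room location opposite the sample, and release from the new south arm. Room location decides the score. I'll aim for a 10-second gap, with the same wait and handling on stationary trials.

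My run sheets will balance side, angle, and direction, with streaks capped at two. If every turn were 180°, revisiting the familiar arm would always pay.

Both implant groups get both tasks with the unit on and off, all in counterbalanced order. After checking that baseline accuracy and running times match, I'll test implant by cooling in each task. A rotation-specific claim needs the three-way interaction, and apparent sparing needs Bayes factors.

I'm extrapolating from thin evidence in rats, so I must see control gerbils performing well above 50% with rotation. Even then, a deficit could reflect greater difficulty, and because direction remains usable, I can't attribute it specifically to landmarks.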